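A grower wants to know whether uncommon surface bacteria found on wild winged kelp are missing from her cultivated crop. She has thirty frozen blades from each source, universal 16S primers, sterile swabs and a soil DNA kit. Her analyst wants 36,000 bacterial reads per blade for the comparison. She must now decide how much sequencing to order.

**1. Why might 36,000 reads per swab be insufficient?**

Swabs tear host cells, whose chloroplast DNA also amplifies, and bead beating can increase the carryover. Discarding those reads leaves fewer bacterial ones, so uncommon taxa may appear absent.

**2. How should she prepare the blades instead?**

She should immerse 1.5–5 g of thawed pieces, without growth zones or holdfasts, in sterile phosphate-buffered saline with 1% BFR Peroxyvir, a detergent–enzyme mix. Two hours of shaking (25 °C, 180 rpm) frees the bacteria. A slow spin (300 × g, 15 minutes) removes algal fragments, and spinning the supernatant (10,000 × g, 10 minutes, 4 °C) collects the cells. Bead-free QIAamp Fast DNA Stool is the first kit to try, since kelp DNA needs purity more than quantity.

**3. What depth should she order?**

She needs 36,000/(1 − f), where f is the chloroplast fraction. If f is 0.10, that means 40,000 reads per blade, or 2.4 million altogether. Few species have been examined, so she should first measure f on triplicate pieces, sequencing reagent blanks alongside.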